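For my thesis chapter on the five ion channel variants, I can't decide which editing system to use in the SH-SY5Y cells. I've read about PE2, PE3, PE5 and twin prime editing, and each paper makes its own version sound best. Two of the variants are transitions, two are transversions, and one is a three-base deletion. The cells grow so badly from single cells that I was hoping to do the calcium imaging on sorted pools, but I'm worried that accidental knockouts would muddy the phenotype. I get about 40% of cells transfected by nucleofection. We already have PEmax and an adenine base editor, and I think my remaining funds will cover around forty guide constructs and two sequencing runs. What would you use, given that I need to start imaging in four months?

I'd use PEmax with epegRNAs and co-transfected MLH1dn, without a nicking guide. This is PE4max, and it suits pools because it makes very few indels. PE3 and PE5 raise the knockout risk, and edits this small don't need twin prime editing.

- Check the transitions first. If either is A to G or T to C, use your base editor, provided the target A sits around protospacer positions 4–8 without harmful bystanders.
- Make about six pegRNAs per remaining variant, adding silent PAM changes where possible. Reserve ten constructs for controls and rescue attempts.
- Start with 2–3 µg DNA per million cells, at roughly 4:2:1 editor to MLH1dn to pegRNA, plus a little red marker plasmid. Sort at 48 hours and harvest DNA around day five.
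- Use one barcoded sequencing run for this screen by week six, and the other for your final pools, with Sanger checks in between.

Unedited cells diluting the phenotype are a bigger risk than knockouts. Aim for at least 40–50% edited alleles and under 2–3% indels. For weak edits, add a PE3b nick, which acts mainly after editing. Look for these guides at NAG as well as NGG PAMs, since weak recognition of NAG is sometimes enough, and check that they beat the pegRNA alone. If that fails, express the variant cDNA alongside a wild-type control.

Make three independent pools per variant, with matched non-targeting controls. Before ordering anything, confirm that your parental cells give a calcium signal that depends on this channel, as they may need differentiating.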